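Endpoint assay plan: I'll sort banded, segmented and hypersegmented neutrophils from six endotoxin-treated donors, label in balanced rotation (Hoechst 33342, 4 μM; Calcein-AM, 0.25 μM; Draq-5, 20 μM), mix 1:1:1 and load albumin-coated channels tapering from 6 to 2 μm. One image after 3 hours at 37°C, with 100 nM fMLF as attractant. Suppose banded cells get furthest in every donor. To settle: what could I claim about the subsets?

Neutrophils follow fMLF into the taper and must deform increasingly as it narrows, so position at three hours records net progress under confinement. Mixing the subsets gives them the same channels and gradient, with colour identifying each one.

The labels need not be inert. Hoechst and Draq-5 bind DNA, and Draq-5 at 20 μM could plausibly alter chromatin or motility. For that to explain the ranking, however, the lead would have to follow a dye. With balanced rotation, banded cells carry each dye in two donors, and they get furthest in all six, including when they carry Draq-5 and a competitor carries calcein. Any dye effect is therefore too small to displace them. A single final image also means there is no excitation light during migration.

I can claim that banded neutrophils from endotoxin-treated donors advance further through these narrowing channels towards fMLF than segmented or hypersegmented cells. The subsets with more nuclear lobes had no advantage over banded cells in this assay.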